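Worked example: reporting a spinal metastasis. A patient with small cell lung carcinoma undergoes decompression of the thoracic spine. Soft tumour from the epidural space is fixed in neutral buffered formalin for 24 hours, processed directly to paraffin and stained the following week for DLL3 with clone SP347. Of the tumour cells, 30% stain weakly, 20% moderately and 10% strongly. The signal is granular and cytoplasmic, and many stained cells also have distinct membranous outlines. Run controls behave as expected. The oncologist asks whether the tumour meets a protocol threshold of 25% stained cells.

Membranous staining in a specimen from the spine calls for a look at the processing record. A day or two in formic/hydrochloric acid can weaken true SP347 staining and give negative cells false membranous staining. After such treatment, a membranous-only result is held as indeterminate. This tumour, however, went directly from formalin to paraffin. It was never decalcified, so it is read in the usual way.

First, confirm that the slide is adequate. There should be enough viable tumour, the positive control should stain and the negative control should be clear. Routinely processed controls are appropriate because the specimen was also routinely processed. The sections are fresh, so storage is not a concern.

Second, record cytoplasmic and membranous staining separately. Granular cytoplasmic signal is the typical appearance of DLL3, and membranous staining can accompany it in routinely processed tumours. The outlines here are an ordinary part of a positive result.

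Third, add up the stained fractions of viable tumour cells. These give 30 + 20 + 10 = 60%. The weak cells count, since nothing in their handling gives a reason to discard them.

Fourth, calculate the H-score, which runs from 0 to 300, as 1 × percent weak + 2 × percent moderate + 3 × percent strong. Here it is 30 + 40 + 30 = 100. Have a second reader score the slide and confirm the localisation, which the number does not capture.

Finally, compare the result with the protocol's criterion. This is expressed as a percentage of cells, so the relevant figure is 60%, well above the required 25%.

The report reads: "DLL3 positive by SP347 in 60% of tumour cells, H-score 100, with granular cytoplasmic and accompanying membranous staining. Formalin-fixed, undecalcified tissue." The tumour meets the threshold, and no replacement specimen or additional process validation is needed.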